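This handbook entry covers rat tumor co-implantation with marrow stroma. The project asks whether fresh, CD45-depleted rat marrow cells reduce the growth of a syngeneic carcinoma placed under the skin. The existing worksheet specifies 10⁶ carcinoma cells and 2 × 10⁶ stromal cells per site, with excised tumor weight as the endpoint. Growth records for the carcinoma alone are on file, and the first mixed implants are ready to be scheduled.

The worksheet's two stromal cells per tumor cell should catch your attention. In mouse melanoma, suppression can disappear at that ratio despite being slight at one-to-one and clear at one-to-ten. The evidence is limited and varies among laboratories, so establish the curve in rats as follows.

1. Prepare stroma by flushing marrow and depleting CD45-positive cells. Further purification can wait, and expansion in culture would require its own titration.

2. Fix the carcinoma at 10⁶ cells and compare ratios of 0, 0.1, 1, and 2, with 0.1 as the primary test. Consider 0.03, because the lower end of the effective range is unknown.

3. Allow about twelve animals per group and weigh tumors near two weeks, within humane limits. Repeat the best ratio independently to guard against chance.

4. Follow any high-ratio null with 0.1 before making other changes. Get there by removing stroma, since removing tumor cells raises the ratio.

5. Include equal numbers of CD45-positive cells or tumor-derived fibroblasts as controls, to learn whether any added cell would do.

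6. Fractionate only at a working dose, so that there is activity to follow. In mice, expect it among CD31-negative cells, especially CD105-negative ones.

7. Measure tumor neutrophils with markers validated for rats, because suppression in mice appears to depend on Ly6G-positive cells rather than T cells. Cross depletion and isotype treatment with the presence and absence of stroma, since depletion can itself reduce growth.

8. Do not add stroma to compensate for poor persistence. The cells seem to act early, and their effect can outlast most of them.

9. Report cell numbers and ratios with every result, particularly a null. This design cannot separate the two, and it does not address established tumors.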